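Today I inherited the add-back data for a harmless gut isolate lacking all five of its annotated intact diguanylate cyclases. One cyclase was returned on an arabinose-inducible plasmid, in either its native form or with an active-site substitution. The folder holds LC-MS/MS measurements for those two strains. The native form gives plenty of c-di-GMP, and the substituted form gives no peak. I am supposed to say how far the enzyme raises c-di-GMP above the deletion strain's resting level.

Nobody has measured that resting level. A dead cyclase can itself make a near-wild-type pool undetectable. For now, I can write only that the enzyme produces c-di-GMP and the baseline is undetermined.

I need the deletion strain with empty vector, grown alongside both add-backs and empty-vector wild type, with identical arabinose, antibiotics and harvest phase. Native minus empty answers the question. Substituted minus empty reveals any suppression, which would inflate native minus substituted. Reports of suppression are limited and inconsistent, so this is also my check on whether it happens here. A missing peak counts only as less than the detection limit.

Should the empty-vector strain retain a pool, I will search cyclase pseudogenes for catalytic domains preserved past a premature stop. I will express candidates, tagged at both ends, against empty-vector and domain-deleted controls, then knock out the positives and compare with the immediate parent. Finally, I will cross-check with a riboswitch reporter at several times and in different media.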